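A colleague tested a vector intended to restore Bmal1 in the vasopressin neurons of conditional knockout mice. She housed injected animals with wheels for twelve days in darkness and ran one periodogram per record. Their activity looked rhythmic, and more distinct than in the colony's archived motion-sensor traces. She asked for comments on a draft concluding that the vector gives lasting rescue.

The draft cannot yet support that conclusion, because untreated knockouts could also pass this test. Their running is typically rhythmic at first and breaks down in most animals only after 10–20 days of darkness. Under motion sensors they usually remain weakly rhythmic, so the archive is no guide to their behavior on wheels. Assays can agree well on period in robust mutants while disagreeing on whether a fragile rhythm survives.

She should repeat the recording for four weeks, alongside control-vector knockouts and normal littermates in identical cages. Each animal needs one chi-square periodogram for the opening week and another for the closing week. Rescue would appear as a larger fraction of treated knockouts still rhythmic at the end. Actograms should confirm the timing of any loss, normal littermates should pass both windows, and animals that barely run should be flagged.

The late breakdown is not reported consistently across labs. She should verify it in her control-vector group, with motion recorded alongside running.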